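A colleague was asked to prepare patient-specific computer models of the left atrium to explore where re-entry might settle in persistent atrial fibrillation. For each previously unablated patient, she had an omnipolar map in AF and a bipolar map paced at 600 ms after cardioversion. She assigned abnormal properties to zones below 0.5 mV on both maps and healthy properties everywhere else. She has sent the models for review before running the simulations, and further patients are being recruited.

The healthy assignments need revisiting before anything runs. Tissue can look normal at 600 ms yet lose voltage and conduct slowly near AF rates, which are the rates being simulated. Expect most of the discarded zones, perhaps nine in ten, to return with rapid pacing. Treating them as healthy could change where re-entry settles.

For new patients, request bipolar maps at 600 ms and then 250 ms before ablation, with matching catheter, settings, site and density. Capture must be 1:1, and pacing should pause if pressure falls. Match points within 3 mm, retaining the 0.5 mV threshold.

Give the models three zone classes. Fixed zones remain low at 600 ms, functional zones recover at 600 ms but are low at 250 ms, and unconfirmed zones are normal on both references. Use the activation maps to fit rate-dependent slowing in functional zones.

In existing models, mark the discarded zones indeterminate and simulate them both ways. Evidence linking functional zones to rotational activity itself rests on simulation, so predicted sites would not justify ablation.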